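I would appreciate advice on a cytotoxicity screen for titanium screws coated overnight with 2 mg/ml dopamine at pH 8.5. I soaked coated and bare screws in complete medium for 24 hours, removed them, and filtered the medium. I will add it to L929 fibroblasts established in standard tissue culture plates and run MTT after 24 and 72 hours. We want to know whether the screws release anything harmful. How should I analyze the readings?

Use the usual comparison with control medium. Polydopamine complicates interpretation when cells grow directly on a substantial coating over an already supportive surface. There, better attachment and slower division can produce an early high signal followed by a deficit of normally active cells. Laboratories disagree about that effect, so check it with a time course and counts if you later seed onto the screws. It requires contact, however, and your cells all sit on ordinary plastic and receive only filtered medium.

1. Prepare replicate wells with each extract and its dilutions, medium incubated without screws, and a known cytotoxic control.
2. Include cell-free wells of each extract with MTT as blanks.
3. Keep the cultures subconfluent and within the assay's linear range.
4. At each time, calculate relative viability as 100 × (sample − its blank) / (medium control − its blank).
5. Compare coated with bare screws across independent extractions, and inspect the cells.

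A reproducible decline that deepens with extract concentration points to something harmful being released. You need no adjustment for attachment or coating-related growth.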